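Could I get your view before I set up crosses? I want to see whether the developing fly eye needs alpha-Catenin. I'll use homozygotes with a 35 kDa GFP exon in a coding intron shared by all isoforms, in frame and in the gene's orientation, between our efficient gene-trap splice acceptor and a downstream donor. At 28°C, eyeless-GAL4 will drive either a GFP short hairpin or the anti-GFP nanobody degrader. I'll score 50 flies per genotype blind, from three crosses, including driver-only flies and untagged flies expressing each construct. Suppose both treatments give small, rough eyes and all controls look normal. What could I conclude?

Both tools act only on tagged products, so my first question is whether any untagged alpha-Catenin remains. Your flies are homozygous, the intron is common to all isoforms, and the splice acceptor is efficient, so there should be very little. Any exon skipping would leave protected protein and soften the phenotype, so it could not create the defect you describe.

Could the insertion itself be harming the eye? Alpha-Catenin is essential, so viable homozygotes already tell us that the fusion does its job reasonably well, and normal eyes in the tagged, driver-only flies confirm that for this tissue. Those flies also cover the possibility that GAL4 at 28°C roughens the eye by itself. The untagged flies expressing each construct cover hairpin off-targets and degrader toxicity.

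The two treatments also work differently. The hairpin removes the mRNA, while the nanobody sends the protein for ubiquitination and destruction. What they share is loss of alpha-Catenin, so their agreement is strong evidence. Blind scoring of 50 flies per genotype from three crosses is ample for a defect this visible. Small, rough eyes are also what I would expect when adherens junctions lose their link to actin in a growing epithelium.

Go ahead and set up the crosses. With that result, you could conclude that alpha-Catenin is required in the eyeless-expressing tissue for the developing eye to reach its normal size and organisation.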